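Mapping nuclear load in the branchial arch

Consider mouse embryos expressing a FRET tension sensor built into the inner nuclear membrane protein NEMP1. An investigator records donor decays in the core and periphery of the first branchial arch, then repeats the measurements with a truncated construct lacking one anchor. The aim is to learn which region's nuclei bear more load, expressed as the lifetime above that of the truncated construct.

Here, zero force rests entirely on a truncated protein. Such controls usually have shorter lifetimes than their sensors, but limited evidence shows the reverse at mouse embryonic nuclear envelopes, making subtraction misleading. Compare the two means, confirm matching localisation, and check that the control is steady across regions. Add a donor-only construct to define zero FRET. Verify that Rho-kinase inhibition shortens the sensor's lifetime, then compare that sensor between regions. When fitting nuclei, fix the fast lifetime, probably autofluorescence, at its whole-field estimate and report only the slower one.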